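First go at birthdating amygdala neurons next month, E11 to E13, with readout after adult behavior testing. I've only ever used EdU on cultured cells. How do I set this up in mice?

I'd give each pregnant dam a single intraperitoneal EdU injection of 25 mg/kg at E11.5, E12.5 or E13.5, then do the click reaction on adult sections. The main difference from culture is that the cells must live with EdU for months, and it can be toxic, so keep exposure low.

1. Confirm that your animal protocol covers the dosing. Pair females overnight with proven males, check plugs early, and call noon that day E0.5.
2. Aim for at least three or four litters per age, plus saline litters to reveal any effect on behavior. Litter is your experimental unit, and you'll need about twice as many plugs as litters.
3. Weigh at the plug and before dosing. A gain of 2 g or more is a good sign of pregnancy.
4. Dissolve EdU at 2.5 mg/mL in sterile saline with gentle warming, and inject 10 µL per gram, keeping the needle shallow. Buy powder, since culture kits contain too little, and treat the bedding as hazardous for the first few days.
5. Let the dams deliver undisturbed, track pup weights, and start behavior at eight to ten weeks.
6. Perfuse with 4% paraformaldehyde, postfix overnight, cryoprotect in 30% sucrose, and cut at 40 µm. If you want c-Fos, perfuse 90 minutes after the final test.
7. Permeabilize in 0.5% Triton for 30 minutes, click for 30 minutes in fresh cocktail, wash well, and stain for NeuN. Copper quenches GFP, so recover any reporter with an antibody.
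8. Count strongly labeled nuclei by amygdala subdivision with a fixed threshold, since faint cells probably divided again.

A single pulse samples only part of each day's neurons. For fuller coverage, try four EdU injections of 15 mg/kg six hours apart, one day per dam, in robust mothers such as ICR. Avoid four-hourly dosing, which at E11.5 to E12.5 can cost nearly every pup through stillbirth or abandonment. If EdU affects growth or behavior, use BrdU at 50 mg/kg. Tolerance may differ by day, strain and analog, so pilot any repeated schedule through delivery and nursing.

Before committing months, collect one spare litter around birth and stain it. That checks your dose and detection while there's still time to adjust.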